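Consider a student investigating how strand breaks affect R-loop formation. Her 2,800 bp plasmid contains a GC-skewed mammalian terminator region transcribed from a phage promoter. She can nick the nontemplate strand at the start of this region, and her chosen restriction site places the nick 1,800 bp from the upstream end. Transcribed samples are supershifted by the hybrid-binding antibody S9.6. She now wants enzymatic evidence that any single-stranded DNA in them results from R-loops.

A hasty analysis would conclude that S1 cleavage persisting after RNase H cannot come from R-loops. With nicked DNA, this may discard the very signal being sought. The displaced strand is free to peel off and pair internally, while the hybrid protects the template. Destroying the RNA removes that protection without necessarily bringing the folded strand back. S1 then breaks the molecule within a gap of roughly 100–200 nucleotides.

The experiment begins with a folding prediction for the nontemplate DNA past the nick. Stable folds tend to accompany forks, though no threshold is known. The student then establishes that nicking is almost complete and linearizes the plasmid, her off-center nick ensuring distinguishable products. She selects an S1 dose that leaves untranscribed, nicked DNA nearly untouched, because excess enzyme cuts opposite the nick itself.

Four substrates are needed: nicked and intact DNA, each with and without transcription. Every substrate receives a mock digest, each single digest and a double digest. In the double digest, the enzymes must act together to catch short-lived gaps. Sequential treatment should be tried only alongside this reaction, using a range of delays.

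The products follow from the molecule's length L, the nick position n and the hybrid's extent h:

Upstream band = n = 1,800 bp.

Downstream smear ≈ L − n − h = 800–900 bp.

The nick fixes one boundary, whereas variable hybrid ends blur the other. On a native gel, this pattern should stand out only for doubly digested, transcribed, nicked DNA, beneath a substantial full-length band. S1 alone mainly eliminates slow R-loop species, and intact substrates should seldom break.

Loss of the antibody supershift verifies RNA removal. Loss of a bisulfite footprint would not verify reannealing, but atomic force microscopy can reveal remaining forks. The model rests on one region in linear plasmids. Hairpins are inferred, and forks have not been demonstrated in cells.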